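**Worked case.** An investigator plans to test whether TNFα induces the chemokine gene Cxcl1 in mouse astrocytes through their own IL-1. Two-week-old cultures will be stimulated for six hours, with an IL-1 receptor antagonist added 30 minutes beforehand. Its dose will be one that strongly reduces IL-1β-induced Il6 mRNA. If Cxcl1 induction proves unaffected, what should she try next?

The treatment turns a signal down without removing it, and nothing shows how much signal the endpoint requires. Wherever supply greatly exceeds need, a severe cut can have no visible consequence. Yeast, for example, make so much of the carrier Pex7 that a transport mutant can still deliver proteins to peroxisomes normally. Its defect emerges when the carrier is depleted.

In the astrocytes, the surplus would be IL-1 signaling. What remains might be too little for Il6 but ample for Cxcl1, leading her to discard a correct hypothesis. Whether these two genes differ in that way has to be measured.

Targets of a single receptor can certainly differ widely. In kidney tubular cells, an antagonist can reduce IL-1β mRNA about tenfold without affecting Fas, probably because Fas plateaus at much lower ligand doses. Her next experiment should therefore calibrate the blockade on Cxcl1. She should dilute IL-1β until six-hour induction vanishes, select a fully inducing dose that covers plausible endogenous exposure, and seek a nontoxic antagonist concentration that restores Cxcl1 to near baseline. She can then repeat the TNFα test, accepting a negative result only when this control works beside it.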